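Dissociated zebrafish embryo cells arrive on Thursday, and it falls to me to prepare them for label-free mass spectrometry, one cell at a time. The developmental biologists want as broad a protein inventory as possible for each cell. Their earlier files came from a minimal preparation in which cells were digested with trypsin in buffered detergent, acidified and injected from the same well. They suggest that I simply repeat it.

Putting dithiothreitol (DTT) into the master mix, with no alkylation afterward, is the change I most need to make. Repeating their recipe would leave cysteine peptides tied up in disulfides or oxidized, where the search won't find them. A full conventional preparation would add reagents and handling that a single cell can hardly afford. With direct injection, DTT can protect the thiols until the acid takes over.

On Thursday morning I will freshly combine 1 mM DTT, 100 mM TEAB (pH 8.5), 0.01% dodecyl maltoside, trypsin at 3 ng/µL and Lys-C at 1.5 ng/µL. Two enzymes leave fewer missed sites, and that little detergent can suffice without precoating the wells. Each cell goes into 1 µL, and the sealed plate spends two hours at 50 °C. These are conventional values that I may need to adjust. I'll book the robot if possible, since automation can improve digestion and depth.

As soon as incubation ends, each well gets 3 µL of 0.5% TFA, which should give roughly pH 2. The plate then stays chilled until direct injection. In the software, I have to clear the default fixed carbamidomethyl modification, because my cysteines will carry no cap.

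Success has been uneven in other labs, so the first plate will be my check. It will hold cells of similar size at 0, 0.5, 1 and 2 mM DTT, run in shuffled order. Match-between-runs and multi-cell reference runs stay out, as they could blur the differences. I'll keep the smallest dose that reaches the cysteine-precursor plateau without costing identifications or cleavage efficiency.

An empty cysteine list would send me first to the search parameters and then to the DTT stock. A decline over successive injections would suggest reoxidation, so I'd review pH and delays. Storage stability is uncertain, and any later work at neutral or basic pH would call for alkylation.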